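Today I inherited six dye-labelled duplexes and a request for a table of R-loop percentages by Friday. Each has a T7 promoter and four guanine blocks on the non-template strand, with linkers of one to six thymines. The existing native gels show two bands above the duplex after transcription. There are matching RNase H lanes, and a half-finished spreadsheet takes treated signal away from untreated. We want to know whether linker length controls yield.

Those linkers would be the loops of a G-quadruplex, and shorter loops can make the R-loop harder to digest. The spreadsheet could therefore mix up yield with resistance. My main change will be to take yields from undigested lanes.

First I need to know what the bands are. I expect the faster to be an R-loop with a DNA quadruplex, and the slower an R-loop with a DNA:RNA quadruplex. Swapping GTP for 1 mM ITP plus 4 mM GMP should eliminate both, whereas 7-deaza-GTP plus GMP should eliminate just the slower.

I also need a quadruplex-only marker, made by cooling DNA from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. It should sit just above duplex and, once transcribed, give mainly the faster R-loop. Anything matching the untranscribed marker or persisting with ITP stays out of my total for now.

For digestion, I'll stop 20 µL reactions with about 1 µM competitor promoter DNA, then add 2.5 U RNase H for 5 minutes at 25 °C. All samples get about 10 mM EDTA and 0.08% SDS, without heat. Omitting SDS would let bound polymerase carry some of the faster band upward. I'll run everything beside untranscribed DNA on 10% native gels at 4 °C for roughly an hour, then excite the dye directly, since FRET depends on folding and stains pick up RNA.

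My yield is 100 × (faster + slower) / total DNA signal in the undigested lane. I'll list each species and the transcription time. Resistance gets its own column, as the faster band's lane fraction after digestion divided by its fraction before.

Findings elsewhere are mixed, and longer digestion at 37 °C can clear these R-loops, so no fixed factor will rescue the spreadsheet. I'll check time courses at both temperatures beside the marker. My assignments remain indirect, so conflicting controls would mean testing the survivor for labelled RNA.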